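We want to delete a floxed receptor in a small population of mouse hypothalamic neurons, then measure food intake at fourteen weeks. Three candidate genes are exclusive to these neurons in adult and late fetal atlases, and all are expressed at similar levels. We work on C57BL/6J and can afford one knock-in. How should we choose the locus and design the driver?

Notice where your atlases begin. "Exclusive" describes only what was sampled, and markers often turn up in whatever was left out, whose effects then get attributed to the intended cells. Fly researchers meet this when a "brain" driver produces an apparent sleep rebound that probably comes from neurons it also labels in the nerve cord.

Their gap is anatomical, while yours is the first stretch of development. With constitutive Cre, a short burst then could remove the receptor from much of the body. A feeding change originating in gut or fat would look hypothalamic.

Your candidates may be fine, but consider BCMA. In adults, its direct reporter picks out only antibody-secreting cells. Its constitutive Cre nevertheless labels everything, probably because of brief transcription in 4- to 8-cell embryos.

So compare your three genes at each separate stage from oocyte to blastocyst, and keep going through early post-implantation. Mct8-Cre leaves blastocysts unlabeled yet marks virtually all cells by embryonic day 10.5. Prefer a locus without early transcripts, bearing in mind that no safe threshold is known. If all three fire early, consider adult-induced CreERT2 with uninduced controls. Either way, check brain, blood and peripheral organs from the first reporter litter against Cre-negative littermates before expanding.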